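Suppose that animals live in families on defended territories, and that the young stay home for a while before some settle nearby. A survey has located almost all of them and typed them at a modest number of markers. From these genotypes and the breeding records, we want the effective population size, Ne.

Two offspring share a parent with probability proportional to 1/Ne, so deleting relatives should raise a sibship estimate. But surplus siblings arise from undispersed young, which justifies thinning only within one territory. Going farther shrinks the sample, may remove established breeders, and can lower the estimate by over a third.

Because the evidence is limited and the mechanism unconfirmed, try several distances around territory size. Keep the one tracking (kN − 1)/(k − 1 + V/k), for N territorial adults whose completed lives yield territory-holding offspring with mean k and variance V. For European wolves, this roughly equals pack number.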